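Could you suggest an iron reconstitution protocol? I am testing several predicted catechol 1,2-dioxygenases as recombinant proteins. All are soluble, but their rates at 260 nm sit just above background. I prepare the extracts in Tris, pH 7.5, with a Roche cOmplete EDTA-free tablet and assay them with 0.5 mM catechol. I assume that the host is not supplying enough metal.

The tablet in your buffer is the first suspect. Despite being EDTA-free, it can remove over nine tenths of this activity, so your rates do not yet point to missing iron. That sensitivity is established for just one yeast enzyme, so test yours directly. Divide freshly harvested cells and break them with and without the tablet. Assay straight away, because refrigerating or freezing lysate can also produce negatives. Then dose some tablet-free extract, matching your usual concentration and contact time. Recovery followed by loss confirms interference. Consider reconstitution if the tablet-free extract remains inactive.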